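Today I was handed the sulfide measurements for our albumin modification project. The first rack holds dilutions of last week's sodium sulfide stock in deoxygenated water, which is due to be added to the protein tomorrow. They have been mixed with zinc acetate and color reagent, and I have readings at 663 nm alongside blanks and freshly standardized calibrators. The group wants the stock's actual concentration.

Do I need a release step? I would if the sulfur were bound to albumin. Then I would give it a long heating with trisodium phosphate, SDS and zinc, omitting ascorbate because it is unneeded and hurts the yield in hot NaOH.

These tubes, however, contain sodium sulfide that has never met protein. Nothing needs liberating, so the ordinary calculation holds. I will subtract the blank, divide by the calibration slope and multiply by each dilution factor, averaging the dilutions that fall in the linear range. That gives the concentration to report.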